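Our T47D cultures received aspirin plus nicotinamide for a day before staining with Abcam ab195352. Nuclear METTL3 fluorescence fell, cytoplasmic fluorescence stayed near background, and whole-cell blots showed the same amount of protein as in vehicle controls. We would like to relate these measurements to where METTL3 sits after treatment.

Dimmer nuclei with unchanged total protein point to ab195352's poor cytoplasmic staining. Blots measure N + C, the nuclear plus cytoplasmic amounts. Images measure N + eC, where e is relative cytoplasmic sensitivity. Moving an amount x outward leaves blots unchanged but adds only ex to cytoplasmic fluorescence. With e near zero, that gain is unrecoverable.

Repeat the staining with Proteintech 15073-1-AP, which detects both pools, before dividing background-subtracted nuclear by cytoplasmic means. Only one laboratory's evidence supports this, so confirm the shift by fractionation and tagged METTL3 staining.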